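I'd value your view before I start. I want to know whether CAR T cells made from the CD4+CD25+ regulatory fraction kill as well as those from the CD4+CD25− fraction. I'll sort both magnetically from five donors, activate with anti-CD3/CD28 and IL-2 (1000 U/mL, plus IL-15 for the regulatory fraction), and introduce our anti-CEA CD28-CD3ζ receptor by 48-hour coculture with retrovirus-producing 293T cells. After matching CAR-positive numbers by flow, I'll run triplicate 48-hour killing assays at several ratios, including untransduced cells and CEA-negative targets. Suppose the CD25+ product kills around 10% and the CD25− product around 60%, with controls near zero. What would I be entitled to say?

I'll picture what a cell in the CD25+ tube goes through. It is sorted alongside some activated conventional cells, stimulated hard, bathed in cytokines and left for two days on 293T cells. By assay day, it could have lost some regulatory character or been partly outgrown by its neighbours. But either change should add killing and narrow the gap, as would any cytotoxic boost from IL-15. None readily explains 10% against 60%, although contaminants could account for the residual 10%. Since the question concerns products made from these fractions, that doesn't undermine the comparison.

Next, I imagine the cell being washed out of abundant IL-2 and dropped onto targets. If it is a true regulatory cell, it makes almost no IL-2, while its conventional counterpart supplies its own and starts dividing. Could it simply be starving? To explain a sixfold gap, most CD25+ cells would have to fail early, or the conventional cells would have to multiply severalfold. Freshly cytokine-fed cells generally last through the first day, and CAR-CD28 signalling offers some support. I'd expect the numbers to drift apart and widen the gap, but probably not to create it. Counting live CAR-positive cells at the end would show how much this contributes, and sustaining itself on antigen is part of a product's performance anyway.

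With CAR-positive input matched and both controls near zero, I'd be entitled to say that, under these manufacturing and assay conditions, CAR T cells made from the CD4+CD25+ fraction give much less CAR-dependent, CEA-specific killing over 48 hours than those from the CD25− fraction, about 10% versus 60% at the stated ratio. I would stop short of claiming an exact sixfold difference per cell, or that pure regulatory cells either can or cannot kill. For the question you asked, the comparison stands.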